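A few millimeters of fat lie between an optical probe and an athlete's thigh muscle. I read that short and long light paths can report matching falls in muscle oxygen, with both probably too small because both sample that fat.

Eye tomography has a similar trap. Collagen changes the polarization of light, so a scanner that detects only one polarization can show intact tissue as a hole, in every viewing plane. In both cases, looking again preserves the source of error.

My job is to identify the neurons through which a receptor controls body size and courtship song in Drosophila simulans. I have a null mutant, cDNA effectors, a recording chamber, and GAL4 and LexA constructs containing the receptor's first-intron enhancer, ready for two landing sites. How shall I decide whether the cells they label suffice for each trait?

My two routes also have something in common, so they could mislead me in unison. Swapping activator and site is like changing light path or viewing plane, while the enhancer, like the fat or collagen, stays put. If it disturbed song, I would wrongly declare those cells insufficient.

In flies, a gene's own enhancer fragment can suppress a behavior by itself, hiding that rescue while morphology is corrected. The mechanism is unproven, and whether my fragment does this is an open question.

Unlike overlying tissue, though, my suspect can be removed. I'll record song from nonmutant males carrying each driver alone, at rescue dosage, and from matched males carrying neither. Then I'll rescue without the fragment, using an unrelated enhancer, once I've verified its overlap and that it leaves song undisturbed.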